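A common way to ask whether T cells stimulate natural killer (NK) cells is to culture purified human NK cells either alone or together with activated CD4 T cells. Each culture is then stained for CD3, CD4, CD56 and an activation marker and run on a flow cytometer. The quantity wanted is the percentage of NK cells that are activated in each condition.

Cultured with activated T cells, NK cells can acquire CD3 and stain dimly for CD4. A CD3−CD4− gate therefore excludes a fraction f of them. With P denoting percentage activated,

P(all) = (1 − f) × P(retained) + f × P(excluded).

The gate reports P(retained), so its error is f × [P(retained) − P(excluded)]. Contact also activates, making this error probably negative, although that is inferred. Identification must therefore be independent of contact: label NK cells with CFSE before mixing, then count all live, single, CFSE-positive cells. Compare both gates to measure the error.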